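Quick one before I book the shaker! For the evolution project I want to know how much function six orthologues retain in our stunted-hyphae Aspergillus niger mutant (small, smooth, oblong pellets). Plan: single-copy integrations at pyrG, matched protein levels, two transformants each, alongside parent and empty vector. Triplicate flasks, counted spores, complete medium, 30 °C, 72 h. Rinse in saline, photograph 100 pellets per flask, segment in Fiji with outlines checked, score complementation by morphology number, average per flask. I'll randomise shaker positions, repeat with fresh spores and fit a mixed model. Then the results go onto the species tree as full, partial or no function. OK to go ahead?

Picture a working orthologue and what happens to its effect on the way to the tree. Single-copy integration and matched protein levels make dosage an unlikely explanation for differences, while empty vector covers effects of the pyrG manipulation. Counted spores and randomised positions limit variation in aggregation and shear. A saline rinse should preserve the pellets, and checked outlines should capture them faithfully. So far, rescue should be visible as larger, rounder pellets with a hairier edge.

Then we compress each outline into the morphology number. As usually defined, this is twice the square root of area times solidity, divided by the product of the square root of pi, maximum diameter and aspect ratio. It is dimensionless and approaches one for a smooth circle. If we double a pellet's size without changing its shape, the number stays the same, so recovery from being small disappears at this step.

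The other two features pull in opposite directions. Going from oblong to round raises the number, but regaining peripheral hyphae lowers solidity and brings it down. A small, smooth, oblong mutant and a large, hairy, round rescued pellet could therefore score alike. A partial rescue that restores roundness but stays smooth could even outscore a full one. The mixed model cannot recover that information, and we could map false losses of function onto the tree.

We also need both ends of the scale. Provided the parent is the strain with the intact gene, it defines full function and empty vector defines none.

I am confident that the score misses size, and think cancellation is a real risk, though its extent depends on the pellets. Book the shaker, with one change: score size, aspect ratio and solidity separately from the same images, defining full, partial and no function in advance against the intact-gene strain and empty vector, with full rescue requiring recovery of all three.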